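**Choosing alpha-1-antitrypsin for cell filtrate transfer experiments**

Alpha-1-antitrypsin (AAT) preparations are not interchangeable when you transfer filtrate from AAT-treated human peripheral blood mononuclear cells (PBMCs) to LPS-stimulated PBMCs. Filtrates made with native Zemaira lower IL-1β release by roughly a quarter to just over half. Those made with Prolastin, recombinant or affinity-purified AAT give no detectable reduction. Matching products only by protein concentration and buffer can therefore cost you the whole effect.

1. Use native Zemaira, exchanged into PBS. Protect it from oxidants, because chemical oxidation abolishes the effect.
2. Incubate PBMCs with 4 mg/ml AAT for 30 minutes in serum-free RPMI, then pass the supernatant through a 3 kDa filter. Intact AAT must be removed because it lowers IL-1β itself.
3. Prepare control filtrates from PBS-treated cells and from AAT incubated without cells. The latter is a workable carryover control and should be inactive.
4. Culture fresh PBMCs in each filtrate with 1 µg/ml LPS for six hours.
5. Measure secreted IL-1β. Its mRNA and the release of TNF, IL-6 and IL-8 do not change detectably.

Zemaira is rich in free thiols, unlike the inactive preparations, and oxidation removes nearly all of these thiols. The likely explanation for its activity is that a reducing step in manufacture frees AAT's single cysteine, Cys232, so that incubation with cells yields a small, unidentified inhibitor. However, another oxidation-sensitive feature, such as an altered conformation or a co-purified protein, could be responsible. It is therefore not established that choosing another thiol-rich product or reducing an inactive one will work.

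To use another product, first pilot it beside Zemaira in several donors, with the PBS control and each product's cell-free control. If a cell-free filtrate suppresses release, address carryover first. A product works if release falls consistently below the same donor's PBS control, beyond replicate scatter. If yours works, use it. If only Zemaira works, switch to it. If neither works, troubleshoot the assay and the Zemaira lot. This comparison shows whether your material works, but not why.

The effect occurs in adherent and total PBMCs from healthy donors, with filtrate from the same or a different donor. It is not established across lots, with serum, in patient cells or in vivo. Do not carry this advice over to ATP-triggered IL-1β release, which oxidized rather than native Zemaira inhibits.

Dosing by protein concentration is enough when every arm shares one identically handled stock whose activity is confirmed in that run. For cell-free elastase inhibition, match products by inhibitory activity. For filtrate transfer with LPS, use native Zemaira unless your alternative has passed the pilot.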